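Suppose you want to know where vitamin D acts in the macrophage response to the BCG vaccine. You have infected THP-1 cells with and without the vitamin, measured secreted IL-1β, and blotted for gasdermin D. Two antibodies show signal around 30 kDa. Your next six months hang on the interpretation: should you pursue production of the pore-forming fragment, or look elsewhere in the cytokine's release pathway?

That choice depends on what your densitometry box contains. These infected cells can produce two neighboring bands, with only the upper matching the pore-forming fragment. Both antibodies may detect both, so a change in one band could hide or mimic a change in the other. The evidence is still narrow, so look for yourself. Rerun your lysates beside THP-1 cells treated with LPS plus nigericin, separating bands 1–2 kDa apart. Measure only the band level with that control's fragment, normalize to actin, and then choose your project.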